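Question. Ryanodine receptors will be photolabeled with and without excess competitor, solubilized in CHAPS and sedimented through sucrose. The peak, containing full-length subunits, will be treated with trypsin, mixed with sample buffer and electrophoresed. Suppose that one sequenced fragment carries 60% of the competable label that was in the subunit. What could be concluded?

Model answer. Indiscriminate sticking of the probe is already allowed for by the competitor control. Keeping only one gradient zone raises another issue, because purification can discard a distinctive part of its target. In white blood cell isolation, for example, neutrophils carrying platelets are probably thrown out with the unwanted cells. Similarly, a nicked receptor can sediment normally while leaving a heavily labeled piece among contaminants near the top, inflating the other pieces' shares.

That requires the chain to be cut before the spin. These subunits cross the gradient whole, with every domain covalently attached, and meet trypsin afterwards.

The ordinary reading therefore stands. Report that this fragment contains 60% of the subunit's specific labeling, making it the main crosslinked region, without inferring affinity or the number of sites.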